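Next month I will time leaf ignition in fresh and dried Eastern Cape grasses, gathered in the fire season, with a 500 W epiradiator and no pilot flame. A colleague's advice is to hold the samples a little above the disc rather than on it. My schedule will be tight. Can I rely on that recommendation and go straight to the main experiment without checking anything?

You can rely on it as your design, but keep one short preliminary session. Grass leaves resting on a 500 W disc ignite straight away and give no delay to compare. That finding comes from informal observation rather than a timed comparison. The raised arrangement works for fresh and dried South African fire-season grasses, which is just your material, and produces differing delays of approximately one to four seconds.

"A little above" needs to be exact, however. Use 2-mm wire mesh at a height of 1 cm, verify 370–400 °C on it with a thermocouple while it is empty, and provide 0.1 m/s of vertical airflow. Load 0.2 g of 2-cm cuttings, and time them from video at 25 frames per second.

The preliminary session takes about twenty burns: five of the driest and five of the wettest leaves on the disc, and the same again on the mesh. Contact would be usable only with consistent delays clearly exceeding your loading time. Once you see flaming at first touch, commit the whole experiment to the mesh.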